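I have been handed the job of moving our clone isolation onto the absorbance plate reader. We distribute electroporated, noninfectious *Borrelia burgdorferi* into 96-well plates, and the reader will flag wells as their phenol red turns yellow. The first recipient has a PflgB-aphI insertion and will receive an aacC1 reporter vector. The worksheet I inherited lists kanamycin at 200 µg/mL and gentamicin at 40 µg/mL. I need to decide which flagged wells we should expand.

The reader detects acid from growth, so I have to ask who can grow in this medium. My recipient probably can. Its kanamycin cassette can push the minimum inhibitory concentration (MIC) of gentamicin up about fourfold, to roughly 80 µg/mL. No absorbance cutoff will separate those cells from transformants.

Before electroporating, I will titrate the recipient, an unmarked strain, and an aacC1 strain in duplicate twofold gentamicin dilutions. Each well gets 100 µL of double-strength drug and 100 µL of cells at 20,000 per mL. After at least four days at 34°C in 5% CO2, I will search five dark-field views per well, then read color several days later. The lowest dose that stays red with nothing swimming is the MIC.

I will keep kanamycin unchanged and set gentamicin no lower than 80 µg/mL or my recipient's MIC, whichever is greater, staying well under the aacC1 strain's limit. Doubling the recipient's MIC seems sensible, though that margin is unvalidated. I will therefore carry equally dense no-DNA wells throughout and verify flagged wells by PCR.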